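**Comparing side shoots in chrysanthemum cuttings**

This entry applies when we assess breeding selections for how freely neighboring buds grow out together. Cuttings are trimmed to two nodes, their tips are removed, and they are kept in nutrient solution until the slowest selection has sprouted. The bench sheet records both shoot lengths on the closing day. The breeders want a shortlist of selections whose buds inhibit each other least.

1. Withhold the shortlist if you have only closing lengths. Longer length divided by total length can approach 0.5 despite strong inhibition, because a suppressed bud may catch up after the leader stops.
2. Repeat with daily measurements. Catch-up occurs in some Arabidopsis lines, and its frequency in chrysanthemum is unknown.
3. Graph each cutting's upper shoot against its lower shoot, connecting the days. Tracking an axis and then veering toward the diagonal reveals shoots taking turns.
4. Shortlist selections with mostly diagonal tracks, because only simultaneous growth supports weak inhibition.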